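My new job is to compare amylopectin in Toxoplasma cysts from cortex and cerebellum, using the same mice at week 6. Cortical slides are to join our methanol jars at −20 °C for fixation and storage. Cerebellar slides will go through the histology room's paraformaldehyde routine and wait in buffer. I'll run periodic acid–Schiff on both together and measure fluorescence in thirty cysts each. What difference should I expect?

Tracing each group from animal to microscope, I see that they take different routes before they meet in the stain. When handling divides along the same line as the biology, any effect it has on the signal gets credited to the biology. A shared staining run can't undo what happened earlier.

Which way would it push? From glycogen, I'd have guessed that alcohol retains more and gives brighter slides. But amylopectin is insoluble in water, and the known behaviour is the reverse: cysts fixed and kept in methanol come out dimmer. There's no established mechanism, and no figure I could use as a correction.

So even if the regions are identical, I expect cortex to look poorer. I could end up reporting a regional difference in carbohydrate storage that we had made ourselves. Trends do survive within an all-methanol series, but that is no help across two methods.

I'll ask for both regions to be prepared the brighter way, side by side. Each slide gets 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then the same length of time in PBS at 4 °C. Exposure and cutoffs will be common to both, and any slide that goes into methanol stays out of the comparison.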